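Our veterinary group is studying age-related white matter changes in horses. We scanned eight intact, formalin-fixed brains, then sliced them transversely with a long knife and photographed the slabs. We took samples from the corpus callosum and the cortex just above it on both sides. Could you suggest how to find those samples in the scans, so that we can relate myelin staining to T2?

Give each hemisphere its own registration. The halves can spread apart and probably shift rostrocaudally under the knife, so one slab face may show two MRI levels. A single smooth surface would miss the transition, right where you sampled.

1. Draw a 3D MRI mask for each hemisphere, and convert the photographs to grayscale at scan resolution.
2. For each mask, minimize the distance between modality independent neighborhood descriptors, which describe local self-similarity. Begin with a rigid search over about 20 mm and 30° per axis, followed by an affine fit.
3. Add in-plane displacements at about 32 control points with Gaussian radial basis interpolation.
4. Finish by optimizing those displacements jointly with depth. Human slabs can need roughly 6.5 mm, so start with more room than that and see whether your fits reach the bound.
5. Merge the results using T = wT_left + (1 − w)T_right, lowering w from one to zero over a midline band that aligns the callosum without folding.

Blending rests on visual assessment in human brains. Measure its accuracy in horses with landmarks excluded from fitting.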